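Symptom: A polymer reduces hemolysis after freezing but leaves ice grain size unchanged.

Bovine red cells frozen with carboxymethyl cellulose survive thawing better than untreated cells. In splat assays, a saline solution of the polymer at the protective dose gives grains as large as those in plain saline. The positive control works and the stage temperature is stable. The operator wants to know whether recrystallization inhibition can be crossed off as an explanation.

Possible cause: Some inhibition may appear only when cells are present, and a saline solution would miss it.

Action: Repeat both samples alongside polymer plus washed cells and cells alone, matched at your freezing density. Measure mean largest grain size in at least three independent replicates. Within each pair, divide the size with polymer by the size without it. A ratio with cells clearly below both one and the cell-free ratio indicates cell-dependent inhibition. Evidence that this happens widely is lacking, but check your mixture before excluding the mechanism.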